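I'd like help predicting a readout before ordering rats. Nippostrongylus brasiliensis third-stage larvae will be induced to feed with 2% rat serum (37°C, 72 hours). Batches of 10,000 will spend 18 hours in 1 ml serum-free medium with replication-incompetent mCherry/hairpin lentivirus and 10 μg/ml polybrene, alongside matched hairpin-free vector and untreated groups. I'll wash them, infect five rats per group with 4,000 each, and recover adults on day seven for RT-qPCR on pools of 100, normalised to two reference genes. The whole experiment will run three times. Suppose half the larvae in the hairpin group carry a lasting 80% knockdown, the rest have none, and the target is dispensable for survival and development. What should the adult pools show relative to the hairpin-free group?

RT-qPCR on pooled worms measures the average target abundance relative to the reference genes, with each worm weighted by the RNA it contributes. The result therefore depends on the fraction of recovered adults that are silenced and on how much transcript they retain. Because your knockdown lasts and the target is dispensable, silenced larvae should reach adulthood as readily as the others, leaving the mixture at about half and half.

Could 18 hours with virus and polybrene harm the larvae enough to distort this? It might reduce establishment or alter expression somewhat, but the hairpin-free group receives the same exposure, so those effects are shared in your comparison. To shift the ratio, the treatment would have to harm the hairpin group differently or preferentially remove its silenced worms, and nothing here suggests that with matched vectors. Lower recovery alone would not change expression in a normalised pool of 100, and your untreated group will show any general cost of exposure.

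Half the worms will contribute the normal level and half will contribute 20% of it, giving (0.5 × 1) + (0.5 × 0.2) = 0.6. **The adult pools should show about 60% of the hairpin-free level, a 40% reduction.** That corresponds to a ΔΔCt of about 0.74 cycles with efficient amplification. Sampling 100 worms will move individual pools by roughly four percentage points, with biological and assay variation on top, so expect the average across rats and your three experiments to settle near 0.6.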